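Someone testing an antiviral coating would assume that bare steel does nothing. Over a long wet exposure, however, steel can greatly deplete recoverable virus of some kinds. A working coating then scores poorly until it is compared with inert plastic.

Molecular biologists place similar faith in "neutral" filler sequences when testing RNA splicing. Some fillers suppress splice sites, making true suppressors seem idle. Each reference produces the effect being sought.

**Exercise**

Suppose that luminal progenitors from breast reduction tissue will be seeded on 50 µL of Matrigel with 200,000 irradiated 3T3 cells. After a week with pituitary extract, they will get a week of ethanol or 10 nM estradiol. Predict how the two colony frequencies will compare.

**Solution**

Both arms share a support that may be active, and shared activity drops out of a comparison. Fibroblasts stand where the steel and filler did, and estradiol where the coating and suppressor did. Feeders can raise progenitor frequency themselves, so estradiol may add only a tenth or so, probably through masking. It would wrongly seem feeble.

To see a gain nearer twofold, omit feeders from the gels and seed 50,000 progenitors, enough for precultured cells to persist alone (pilot uncultured ones first). Experience differs between labs, so test the prediction by comparing vehicle with input. Confirm signaling with PGR, GREB1, H19 and ESR1 at 24 hours, optionally repeating on day seven. Expect PGR to rise, without condemning a culture on flat PGR and TFF1 alone.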